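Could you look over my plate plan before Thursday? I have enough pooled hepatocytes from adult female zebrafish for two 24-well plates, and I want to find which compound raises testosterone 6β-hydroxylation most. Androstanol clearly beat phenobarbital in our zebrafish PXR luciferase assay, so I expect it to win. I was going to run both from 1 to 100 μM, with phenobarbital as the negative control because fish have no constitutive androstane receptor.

Treat phenobarbital as your likely winner. Even without that receptor, it can give about twice androstanol's maximal activity, but its half-maximal concentration is near 1 mM, so your series would miss most of the response. Extend it to 3 mM, keep androstanol spanning 20 μM, and expose for 48 hours. Use vehicle as the negative control and check viability. Your luciferase curves indicate where to dose but can misrank maxima, possibly because hepatocytes clear steroids. The evidence is thin, so rank the compounds from your own fitted hepatocyte curves.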